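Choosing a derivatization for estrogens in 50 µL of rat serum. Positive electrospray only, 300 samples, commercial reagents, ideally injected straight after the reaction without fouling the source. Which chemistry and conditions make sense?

I would use 1,2-dimethylimidazole-5-sulfonyl chloride. It is commercially available and gives more analyte-specific fragments than dansyl chloride, which helps at the low pg/mL levels in rats.

1. Add about 5 pg of each carbon-13 labelled standard to the serum, dilute to 200 µL with water and extract with 1 mL of MTBE, or use supported liquid extraction plates.
2. Dry in glass inserts under nitrogen at 40 °C.
3. Add 25 µL each of fresh reagent (1 mg/mL in acetone) and 50 mM sodium bicarbonate at pH 10.5. Seal and heat at 60 °C for 15 minutes.
4. Cool, centrifuge and inject 10 to 20 µL onto a phenyl-hexyl or C18 column, using water and methanol with 0.1% formic acid.
5. Divert everything outside the analyte window to waste, starting with a two minute hold at low organic. This keeps the salt out of the source.

If you have no divert valve or sodium is banned, try dansyl chloride with quinuclidine free base in acetonitrile (60 °C, 15 minutes), or add a quick extraction after the reaction. Quinuclidine tends to give more estradiol derivative than the usual DMAP, but first check suppression and compare each estrogen's yield with bicarbonate.

Before committing all 300 samples, test pooled serum and autosampler stability over a full batch. At 2 pg/mL you have only 0.1 pg per sample, so males and ovariectomized animals may fall below quantification with any reagent.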